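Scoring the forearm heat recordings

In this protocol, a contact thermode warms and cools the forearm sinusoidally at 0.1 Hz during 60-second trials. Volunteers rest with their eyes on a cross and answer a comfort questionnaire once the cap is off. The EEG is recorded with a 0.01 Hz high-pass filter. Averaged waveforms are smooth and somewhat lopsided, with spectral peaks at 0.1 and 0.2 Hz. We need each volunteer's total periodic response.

1. Confirm what volunteers did during stimulation. Continuously rating such a slow stimulus can add harmonics, in which case only the fundamental should be scored until runs without rating support the other peaks. Our volunteers simply rest, so these already are runs without rating, and the ordinary harmonic sum applies.
2. Look over the waveforms during routine cleaning. Brief responses repeating every cycle can imitate an oscillation and would need removing, but these smooth traces call for no such treatment.
3. Average each volunteer's trials and Fourier transform all six cycles, so that both peaks fall exactly on frequency bins.
4. At Cz and its neighbors, with an average reference, take the amplitudes at 0.1 and 0.2 Hz. From each, subtract the mean of the two bins 1/60 Hz away, because background EEG contributes to both.
5. Verify that both corrected amplitudes exceed zero across volunteers and that their phases agree across trials better than chance, so that you are not scoring noise.
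6. Add the two amplitudes and report the total. Omitting 0.2 Hz here would lose part of the response.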